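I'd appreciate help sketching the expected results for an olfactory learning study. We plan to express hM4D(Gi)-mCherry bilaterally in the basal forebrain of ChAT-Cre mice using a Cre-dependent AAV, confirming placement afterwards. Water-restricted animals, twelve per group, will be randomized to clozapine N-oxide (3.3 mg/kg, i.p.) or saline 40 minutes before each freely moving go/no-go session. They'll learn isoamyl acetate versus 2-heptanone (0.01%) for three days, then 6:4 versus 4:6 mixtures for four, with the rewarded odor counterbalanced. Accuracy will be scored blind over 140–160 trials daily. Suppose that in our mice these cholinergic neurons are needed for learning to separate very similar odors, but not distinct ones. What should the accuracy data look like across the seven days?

A mouse injected 40 minutes before testing enters the chamber with hM4D already engaged. Its 140–160 trials should take roughly an hour, while suppression at this dose generally lasts a few hours, so the neurons are unlikely to recover during training. Daily dosing could cause some desensitization before the mixtures begin, but it would have to remove most of the inhibition, which is unlikely with overnight washout and virally overexpressed receptor.

The mouse also converts some clozapine N-oxide to clozapine, which saline does not control for. Marked sedation or loss of thirst is unlikely at this dose and would also affect the easy discrimination. A drug-treated group lacking hM4D would strengthen attribution, but this concern does not change the predicted pattern.

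On days 1–3, both groups should rise together from about 50% to roughly 85–95% correct. On day 4, both should drop sharply toward chance, perhaps retaining some advantage from the familiar dominant component. Over days 5–7, saline mice should climb to roughly 80% or better, while inhibited mice improve slowly or remain around 55–65%, probably mostly through licking to the unrewarded mixture. The exact levels are illustrative, but the curves should overlap for the distinct odors and separate during mixture learning.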